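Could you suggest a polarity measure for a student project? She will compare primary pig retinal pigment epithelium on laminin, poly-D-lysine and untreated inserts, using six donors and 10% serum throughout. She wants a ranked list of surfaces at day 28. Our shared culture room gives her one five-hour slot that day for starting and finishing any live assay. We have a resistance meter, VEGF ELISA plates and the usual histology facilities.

With that slot and those plates, the tempting choice is a roughly four-hour VEGF collection from above and below the cells. Notice, though, that the lower sample would be gathered through a different material in each group. A ratio compares cells fairly only when its two halves are recovered alike across groups, and a loss on one side looks just like reduced output on that side.

These cells normally send most of their VEGF downward. On coated inserts, however, a collection this brief can show no preference, or an apical one, even though membrane proteins are properly sorted. Possibly the coating captures VEGF, or apical clearance needs longer to show; the cause hasn't been established. Her list could put untreated inserts first for reasons unrelated to polarity.

Have her rank by the basolateral:apical distribution of bestrophin-1 (BEST1), with any VEGF data in a supporting role. In her slot, she should record resistance and fix the membranes for 30 minutes in 4% paraformaldehyde. They then go into 10% and 20% sucrose for 30 minutes each, and 30% overnight at 4 °C. Later she can cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×. The index is basolateral intensity per signal area divided by apical intensity per signal area, and exceeds one in correctly polarized cells. She should order the surfaces by their six-donor means, listing as tied any that differ by less than the donors do.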